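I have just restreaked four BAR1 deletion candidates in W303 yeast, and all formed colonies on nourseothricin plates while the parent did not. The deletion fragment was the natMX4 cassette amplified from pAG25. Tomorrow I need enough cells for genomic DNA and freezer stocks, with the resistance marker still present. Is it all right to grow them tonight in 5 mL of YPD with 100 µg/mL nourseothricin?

Yes, go ahead with the overnight cultures. Poor growth in nourseothricin broth is a concern when S. cerevisiae carries a SAT1-flipper with FLP under the leaky C. albicans MAL2 promoter, and those strains should be expanded on selective agar. Your natMX4 marker is stable and encodes no recombinase, so that precaution does not apply. Shake one colony per tube at 30 °C in the medium you propose. Tomorrow, freeze a portion in 15% glycerol at −80 °C, extract DNA from the remainder, and confirm both integration junctions by PCR.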